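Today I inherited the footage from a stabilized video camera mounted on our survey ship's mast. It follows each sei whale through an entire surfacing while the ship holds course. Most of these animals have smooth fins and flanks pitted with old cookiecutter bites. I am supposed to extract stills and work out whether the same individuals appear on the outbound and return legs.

What will actually tell these whales apart? It has to be the pits, since the fins are so alike. Exporting only the instant when a whale lies square to the lens would give me good fin outlines, but a depression can be faint at that instant and clear as the animal angles away, probably because shading brings out its relief. That applies to video as much as to stills.

I will therefore step through each surfacing and export the clearest view of each body region from every available side and angle. Distant or finless frames qualify if I can read them, as do clear views of unmarked skin. Focus and contrast will determine their grade. Angle and fin visibility will go in separate columns, consulted only for comparing fins. For a plain-finned whale, a colleague and I must agree on several marks, including a conspicuous one.

Nobody has established a best angle, so I will first track a few known scars through the clips and note where this camera loses them.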